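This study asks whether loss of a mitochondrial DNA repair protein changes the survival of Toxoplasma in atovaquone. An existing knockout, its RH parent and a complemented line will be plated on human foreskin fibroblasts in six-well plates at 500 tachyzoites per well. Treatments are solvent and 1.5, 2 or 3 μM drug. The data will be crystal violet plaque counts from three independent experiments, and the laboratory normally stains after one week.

A one-week count could report complete killing of a knockout that is alive and growing slowly. The primary endpoint will therefore be about day 12, with treated plates of all lines fixed together.

Drug will be added after 4–5 hours of invasion and remain until fixation. Empty wells will prompt further incubation, since shortening exposure would test recovery after washout. Spare plates will be examined for healthy vacuole clusters on days 5 and 7 and followed until plaques are countable, because the day-12 guidance comes from only one lineage.

For each line and dose, percent survival will equal 100 × treated plaques / solvent plaques, including small plaques. Separate solvent plates will be fixed at days 5–7 to avoid merging, and both times will be reported.

Numerous plaques in an additional treated set fixed on day 5 will suggest resistance. Plaques appearing only later will suggest tolerance, which we will check by retesting unfixed survivors for high survival and an unchanged delay. We will not infer continuous replication from late plaques.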